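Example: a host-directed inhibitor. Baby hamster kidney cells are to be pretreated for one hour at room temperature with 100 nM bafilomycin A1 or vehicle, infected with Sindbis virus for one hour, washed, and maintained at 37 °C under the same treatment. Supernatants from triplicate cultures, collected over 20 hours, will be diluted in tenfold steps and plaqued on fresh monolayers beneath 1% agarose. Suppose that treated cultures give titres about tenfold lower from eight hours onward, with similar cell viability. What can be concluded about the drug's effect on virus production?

Each plaque represents an infectious unit, so a tenfold lower titre means about 90% less infectious virus in the supernatant. Similar viability argues against the cultures simply having fewer living cells. Drug carried into the assay is also negligible, since even a thousandfold dilution leaves only 0.1 nM.

Could treated cells be releasing just as many particles, with more of them defective? Plaques would not reveal that, but those particles could not start a productive infection, and the yield of infectious progeny would still be tenfold lower. The distinction would matter only for a claim about physical particle numbers or the mechanism of inhibition.

Bafilomycin blocks the vacuolar proton pump, and Sindbis normally enters through acidified endosomes, so reduced entry is a plausible explanation. Because the drug was present throughout, however, the experiment measures its combined effect across the whole replication cycle.

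The conclusion is that 100 nM bafilomycin A1 reduces production of infectious Sindbis virus in these cells about tenfold from eight hours onward, without an evident loss of cell viability.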